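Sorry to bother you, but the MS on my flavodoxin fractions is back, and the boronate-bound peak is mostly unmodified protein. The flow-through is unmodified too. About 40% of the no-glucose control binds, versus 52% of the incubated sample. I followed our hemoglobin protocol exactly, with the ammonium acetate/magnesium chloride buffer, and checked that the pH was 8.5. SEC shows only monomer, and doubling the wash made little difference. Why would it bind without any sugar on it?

My best bet is that the hemoglobin buffer is making the protein itself stick. Flavodoxin is very acidic and should be repelled by the negatively charged boronate, but magnesium and the customary 250 mM ammonium acetate probably screen that repulsion, and magnesium may bridge the two. I'd consider three causes, in this order:

1. The salts are promoting binding. Dropping magnesium alone may not be enough, so exchange the no-glucose control into 100 mM ammonium acetate without MgCl2, keeping the pH at 8.5, and rerun it. The best concentration depends on the protein, so choose the one that minimizes control binding while replicates still agree. Repeatability can suffer below about 100 mM.

2. The FMN cofactor is binding. Its ribityl chain has diols, and it comes off during denaturing MS, leaving apparently unmodified protein. That chain is largely buried in the folded protein, so I rank this second. Compare the ratio of absorbance at about 460 and 280 nm in your existing fractions. If the bound peak is richer in flavin, remove FMN by TCA precipitation, redissolve at neutral pH and run the apoprotein. You can reconstitute it afterward.

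3. The protein is sticking through hydrophobic contacts or hydrogen bonds. Try 5 to 10% ethanol for the former, or titrate in 10 to 50 mM Tris, a weak boronate competitor, for the latter. Use the least Tris that works, since it also displaces glycated protein.

Take the spectra first, since they cost no sample, then do the low-salt run. Also reload some original flow-through onto a regenerated column in the original buffer. If about 40% binds again, you have one weakly sticky population. If almost none does, look for a distinct subpopulation, such as holoprotein versus apoprotein.

Once the control binds only a few percent, run the incubated sample. Elute with about 400 mM sorbitol, since less can leave protein behind, and check that more doesn't enlarge the peak. Confirm that the eluate is enriched in +162 Da species and that few escape into the flow-through. Don't treat the 12-point difference as glycation, because incubation could also change the background binding.

If the background persists, quantify by intact MS of the unfractionated samples. For site mapping, digest first and enrich the peptides, which removes binding that depends on the fold.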